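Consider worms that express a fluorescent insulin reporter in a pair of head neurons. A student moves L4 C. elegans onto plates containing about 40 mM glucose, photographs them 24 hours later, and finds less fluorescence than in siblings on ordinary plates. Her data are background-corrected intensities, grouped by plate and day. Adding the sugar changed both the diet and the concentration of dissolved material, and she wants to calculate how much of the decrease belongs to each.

The customary calculation subtracts an L-glucose control and calls the remainder the glucose effect. Its flaw is that L-glucose shares glucose's chemical reactivity and can be biologically active, so the subtraction may remove the very response being sought.

To see this, let B be baseline fluorescence, O the osmotic effect, G the nonosmotic effect common to both glucoses, and M the effect peculiar to D-glucose. Assuming these add, the means on water, L-glucose and D-glucose are:

W = B

L = B + O + G

D = B + O + G + M

Thus D − L yields only M, while L − W yields O + G. Because O and G always appear together, no amount of replication separates them. When D equals L, the decrease could be entirely osmotic, entirely nonosmotic, or a mixture.

We need a condition that contains O without G. Equimolar sorbitol, a nonreducing sugar alcohol, supplies it, provided it imposes a comparable osmotic load and has no effect of its own:

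S = B + O

It follows that O = S − W, G = L − S and M = D − L, giving:

D − W = (S − W) + (L − S) + (D − L).

To obtain these quantities, proceed as follows.

1. Prepare all four conditions together, spreading 400 µL of water or 1 M solute per 10 mL plate. Dry for a day, seed, and expose L4 larvae for 24 hours.
2. Estimate each term and its confidence interval from replicate plates, allowing for day.
3. Test both glucoses directly against sorbitol, since failing to detect O does not demonstrate G.
4. Repeat everything on killed bacteria, because living ones can metabolize sorbitol and D-glucose. Add an unrelated osmolyte if S is ambiguous.

A dominant O points to osmolarity, G to glucose acting without metabolism, and M to metabolism or stereospecific recognition. None specifies a mechanism. Evidence for G is limited and it can be zero, so measure it for each readout.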